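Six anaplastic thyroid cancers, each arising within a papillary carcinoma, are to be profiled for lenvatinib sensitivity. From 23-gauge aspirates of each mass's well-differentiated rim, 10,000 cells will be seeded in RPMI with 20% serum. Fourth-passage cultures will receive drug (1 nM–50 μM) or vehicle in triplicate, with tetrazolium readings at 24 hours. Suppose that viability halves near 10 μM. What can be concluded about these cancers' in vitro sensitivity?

I start with what enters the needle. A 23-gauge bore is roughly 0.3 mm wide and samples a track millimetres long, within a mass probably centimetres across. Aimed at the well-differentiated rim, it will collect mainly papillary carcinoma and stroma, and possibly no anaplastic cells.

Could a few anaplastic cells take over? Expanding 10,000 cells to roughly a million takes about seven doublings. A 1% minority would need about seven extra doublings just to reach parity. That is possible if they are present and grow well, but I cannot assume it for six tumours, especially as fibroblasts also thrive in 20% serum.

Timing limits the reading too. With a rough doubling time of two to three days, complete arrest for 24 hours leaves 70–80% of control signal. Halving therefore suggests killing or metabolic suppression, at a concentration roughly a thousandfold above lenvatinib's nanomolar kinase potency, before allowing for serum binding.

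I can conclude only that about 10 μM halves the tetrazolium signal of rim-derived cultures, probably papillary or stromal. The anaplastic cancers' sensitivity remains unknown. I would sample viable, cytologically confirmed anaplastic areas, verify the cultures against markers specific to that component, since a BRAF mutation may be shared, and measure growth over several days.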